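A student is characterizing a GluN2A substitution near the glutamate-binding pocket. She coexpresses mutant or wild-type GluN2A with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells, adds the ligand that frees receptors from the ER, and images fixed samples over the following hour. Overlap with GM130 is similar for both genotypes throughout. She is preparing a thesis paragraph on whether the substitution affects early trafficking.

Writing "trafficking is normal" would mistake an uninformative measurement for evidence of no defect.

**1. Why might the genotypes match even if the mutant is retained?**

Normal GluN1/GluN2A can get to the plasma membrane within an hour without measurably concentrating in the Golgi. Exported and trapped receptors then both give flat curves. This does not establish that either bypasses the Golgi.

**2. What should she measure?**

She should quantify surface receptor after 60 minutes with and without 1 µM ligand. She labels fixed, nonpermeabilized cells with anti-mNeonGreen and a distinguishable secondary, then computes (surface staining − background) / native mNeonGreen per cell. After sampling at least 50 cells per condition over independent transfections, she normalizes to released wild type and analyzes log values by genotype and ligand.

**3. How can she tell whether this explanation applies?**

It rests on little evidence, and other laboratories' findings vary. She should run GluN1/GluN3A at 0 and 30 minutes. If its inside-to-outside Golgi intensity ratio increases, while her wild type stays level but appears on the surface, the explanation fits.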